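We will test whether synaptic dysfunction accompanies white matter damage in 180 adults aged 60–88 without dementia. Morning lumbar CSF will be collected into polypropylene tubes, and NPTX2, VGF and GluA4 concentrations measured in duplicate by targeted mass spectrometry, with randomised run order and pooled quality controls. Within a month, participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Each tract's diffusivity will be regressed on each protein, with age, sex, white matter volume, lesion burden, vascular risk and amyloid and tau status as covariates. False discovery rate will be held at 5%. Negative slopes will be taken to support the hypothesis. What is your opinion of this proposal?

A negative slope supports your hypothesis only if low protein concentration reflects synapses and high diffusivity reflects damaged tissue. Several handling concerns seem minor. Polypropylene limits adsorption, morning collection limits daily variation, and randomised runs with pooled controls address instrument drift. Lumbar puncture can briefly alter CSF pressure, but is unlikely to change tract diffusivity materially. One scanner and a month's interval are also reasonable.

The fluid itself is less neutral. People differ in CSF production, volume and clearance, so many brain-derived proteins rise and fall together regardless of synaptic health. Older people with enlarged ventricles may have lower concentrations of all three markers. They also have more CSF contaminating voxels in tracts beside the ventricles, and free water diffuses roughly four times faster than water in white matter. Those two effects could generate your predicted negative slopes without any synaptic link. White matter volume and lesion burden capture this only partly, and amyloid and tau status do not measure dilution. Agreement among the three proteins would offer little reassurance, and false discovery control cannot remove a shared bias.

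The anisotropy threshold also does more than select white matter. Damage lowers anisotropy, so the cutoff discards some of the worst tissue, particularly in the most affected participants. This would probably weaken a true association. Meanwhile, highly anisotropic tracts such as the corpus callosum can contain considerable CSF and still pass, so the threshold does not solve the contamination problem.

I would proceed with two changes. First, account for general CSF concentration by adding prespecified non-synaptic reference proteins to the assay and including their level, with ventricular volume relative to head size, in the models. Second, replace individual anisotropy thresholds with common tract masks eroded away from CSF boundaries. I am fairly confident that the present design risks misleading support, although the size of the bias is uncertain. Negative slopes that survive these changes would be much better evidence that synaptic dysfunction accompanies white matter damage.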